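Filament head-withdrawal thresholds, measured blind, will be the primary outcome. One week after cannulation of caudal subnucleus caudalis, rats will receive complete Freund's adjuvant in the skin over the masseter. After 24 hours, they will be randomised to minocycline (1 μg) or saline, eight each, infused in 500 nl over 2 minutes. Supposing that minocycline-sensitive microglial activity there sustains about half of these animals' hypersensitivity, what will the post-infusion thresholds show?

The infusion goes into the nucleus that relays the tested reflex, so a treatment that simply dulled transmission or impaired head movement would also raise thresholds. To mislead us, that effect would have to be specific to minocycline and large enough to resemble a substantial recovery.

The procedure itself is unlikely to do this. A volume of 500 nl over 2 minutes is ordinary for a rat brainstem microinfusion, the animals will have had a week to recover from surgery, and any effect of the cannula, pressure or handling is shared with the saline group. As for the drug, 1 μg in a rat of roughly 300 g is about 3 μg/kg, thousands of times below usual systemic doses, so general sedation or weakness is implausible. The local concentration will be much higher, and minocycline can have direct neuronal effects, but its characteristic action in pain models is to reduce sensitised responses while leaving normal thresholds largely intact. There is little reason to expect appreciable numbness at this dose.

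We therefore expect a partial reversal. Both groups should have similarly low thresholds 24 hours after adjuvant. Saline-infused rats should remain near that level, while minocycline-infused rats should recover about half of the lost threshold and remain more sensitive than before inflammation. For illustration, if thresholds fell from 100 g to 20 g, minocycline would bring them to roughly 60 g on a linear scale, or roughly 45 g if the halving applies to log force. The effect should wane as the drug clears.

We will compare post-infusion thresholds between groups, adjusting for pre-infusion values, and report the difference with its confidence interval. A partial recovery over saline will be read as evidence that a minocycline-sensitive process in caudalis maintains part of the cutaneous hypersensitivity.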